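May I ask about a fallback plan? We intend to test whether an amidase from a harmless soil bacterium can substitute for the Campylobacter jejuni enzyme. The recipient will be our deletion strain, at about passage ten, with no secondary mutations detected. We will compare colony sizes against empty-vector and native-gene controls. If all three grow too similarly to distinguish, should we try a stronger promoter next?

A rescue assay needs its negative control to remain impaired, and yours has a long history of subculture. Cells that have adjusted to a missing function leave little for its replacement to improve.

If even the native gene barely outperforms the empty vector, I would suspect that ten passages have narrowed that margin. Stronger expression would not restore it, and you might dismiss a working substitute or decide that amidase activity hardly matters.

This deletion strain can recover much of its growth and lose its longest chains within some five passages, despite sequencing that shows no suppressor. How it does so is unknown, and no passage number is known to be safe. Your next step should be to measure the defect in new isolates and their descendants.

Rebuild the deletion, freeze several independent colonies at once, and record plate growth and chain lengths immediately. Passage them and the parent at least ten times, then compare early and late stocks together. Because introducing a construct adds passages, put each construct into the parent first and delete the native locus last. If the fresh empty-vector mutants prove more impaired than their descendants, score rescue in the earliest isolates, with all three strains at the same recorded passage.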